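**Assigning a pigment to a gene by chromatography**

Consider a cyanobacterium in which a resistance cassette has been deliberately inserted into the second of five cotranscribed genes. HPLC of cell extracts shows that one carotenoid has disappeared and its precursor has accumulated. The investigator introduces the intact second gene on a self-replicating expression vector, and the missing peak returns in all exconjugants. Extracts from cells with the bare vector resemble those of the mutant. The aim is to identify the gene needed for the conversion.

A quick assignment to gene two could credit it with a reaction performed by the product of gene three, four or five. The cassette may have silenced those genes, and the plasmid may have reactivated them. A single crossover in shared sequence beyond the cassette places the vector's promoter and an intact gene two ahead of the remaining operon, with resistance preserved. A double crossover can remove the cassette. The chromatogram may look the same in each case.

The bare vector has no matching sequence with which to recombine. Nor is uniformity reassuring, since downstream expression can return in all independently obtained clones. Recombination is an inferred explanation, and how widely it occurs is unknown, so each strain needs direct examination.

First, grow the wild type, mutant, bare-vector control and exconjugants. Divide each culture for pigment, expression and DNA analysis.

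Second, quantify genes three to five by RT-qPCR, or their products by immunoblot. Expression in the exconjugants is the decisive measurement.

Third, examine their chromosomes. Primers outside the cloned region reveal repair as a product of wild-type size. A vector primer paired with a chromosomal primer, or a Southern blot, reveals integration. Free and integrated plasmid can coexist, so a plasmid preparation cannot settle this.

Fourth, read the results together. Pigment made while the later genes remain silent shows that gene two suffices for rescue. If their expression has returned, the rescue can be assigned only to the operon.

Fifth, resolve ambiguity with an unmarked in-frame deletion, complemented from a distant site with minimal shared sequence. Alternatively, give the cassette mutant only genes three to five. Confirm expression in either design.

Finally, consult other alleles where they exist. If an equally polar insertion spares gene two's function and leaves the pigment intact, downstream loss alone is unlikely to explain the missing peak.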